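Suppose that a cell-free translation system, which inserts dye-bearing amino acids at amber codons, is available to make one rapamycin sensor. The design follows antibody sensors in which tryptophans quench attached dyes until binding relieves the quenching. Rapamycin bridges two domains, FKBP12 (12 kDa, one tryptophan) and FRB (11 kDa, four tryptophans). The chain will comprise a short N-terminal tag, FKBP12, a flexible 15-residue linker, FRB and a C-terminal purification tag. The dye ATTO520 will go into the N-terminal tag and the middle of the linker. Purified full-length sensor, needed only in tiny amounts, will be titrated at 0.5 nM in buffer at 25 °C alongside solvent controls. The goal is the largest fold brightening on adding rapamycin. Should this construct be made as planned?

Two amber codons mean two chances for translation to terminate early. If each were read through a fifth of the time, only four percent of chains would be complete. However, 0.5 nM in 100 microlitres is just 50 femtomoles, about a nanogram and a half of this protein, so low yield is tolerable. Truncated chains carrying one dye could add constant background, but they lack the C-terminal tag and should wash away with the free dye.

With yield settled, I wonder what the second dye actually buys. Two dyes on one chain can quench each other, but if that halves the fluorescence both before and after binding, the ratio gains nothing. Rapamycin draws the domains together, and I see no assurance that this pulls the dyes apart. Domain order also matters, because tryptophan quenches on contact and the terminal dye currently adjoins the domain with only one.

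These arguments raise doubts without ranking the designs. It took an experiment to find that a mid-linker dye tends to lower this sensor's response, and that leading with FRB tends to improve it. Persistent quenching between dyes is only a suspected cause, and the evidence is narrow.

I would change the construct to carry one ATTO520 in the N-terminal tag, followed by FRB, the linker, FKBP12 and the purification tag. Measure an equal aliquot in 7 M guanidine hydrochloride with 100 mM DTT to see how much quenching binding leaves unreleased. I am moderately confident in this choice, and would expect only about 1.5-fold brightening.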